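Cells take the effects of one environment with them into the next. A cancer line kept for several days in reduced serum can almost stop forming colonies in soft agar, even though the agar contains full serum. Nobody knows why. The general point is that changing the medium takes minutes, while the state it produced can last much longer.

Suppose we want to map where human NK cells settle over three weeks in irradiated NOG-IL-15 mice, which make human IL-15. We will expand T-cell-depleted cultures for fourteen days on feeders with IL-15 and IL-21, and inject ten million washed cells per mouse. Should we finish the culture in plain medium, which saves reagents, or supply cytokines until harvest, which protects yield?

The options have the same final wash but different final days. Cells stimulated up to the moment of a move tend to behave as stimulated cells afterward. Here the cytokines correspond to the earlier serum level, and the mouse to the agar.

The analogy cannot give the direction, which in this system is toward excess. NK cells taken straight from expansion can cause weight loss within 24–48 hours, severe with some donors, probably because they remain activated. Mice could reach humane endpoints before anything is mapped.

Choose plain medium. Resting can prevent the weight loss and accompanying IFN-γ release without apparent cost to engraftment.

1. Grow spare cells to cover losses.
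2. Two to four days before transfer, wash and reseed at one million per mL in RPMI with 10% serum. Add no cytokines, even at feeds.
3. Confirm that CD69 falls while viability holds.
4. Pilot each donor in irradiated mice, weighing beforehand and daily.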